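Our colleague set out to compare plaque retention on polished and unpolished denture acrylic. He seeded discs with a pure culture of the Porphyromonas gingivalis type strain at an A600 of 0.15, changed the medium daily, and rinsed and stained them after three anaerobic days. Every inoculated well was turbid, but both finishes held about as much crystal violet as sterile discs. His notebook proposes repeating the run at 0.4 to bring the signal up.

The repeat should try fewer cells first. Turbidity shows that the bacteria grew, so the bare discs suggest failed attachment. On treated plastic coverslips, this strain can form less biofilm as the inoculum rises, while an A600 of 0.01 establishes despite daily feeding. Moving to 0.4 could waste another run.

He should wash a 48-hour culture once in PBS and resuspend it in brain heart infusion with hemin and menadione, pre-reduced for at least 48 hours. The volume to add is 0.01 times the final volume, divided by the suspension's A600. He should then incubate anaerobically for 72 hours, renew about three-quarters of the medium daily and rinse once gently.

The trend has been seen in only one laboratory and may not hold on acrylic. He should therefore run 0.003, 0.03, 0.1 and 0.3 beside 0.01, on both finishes, with three independent cultures. Retained stain minus matching medium-only discs should decide the density, backed by species-specific qPCR, which also detects dead cells and free DNA. He can then compare finishes at one shared density.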